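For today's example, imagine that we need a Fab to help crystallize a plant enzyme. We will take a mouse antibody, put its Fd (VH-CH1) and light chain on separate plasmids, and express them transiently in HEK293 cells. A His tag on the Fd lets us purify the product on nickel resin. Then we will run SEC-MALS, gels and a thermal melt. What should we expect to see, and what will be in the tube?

Most people look for 50 kDa, reduced bands near 25 kDa and a respectable melting temperature, and then write "pure Fab" on the label. You will probably get those readings. The flaw is that two Fd chains joined to each other can give them too.

In transient CHO culture, certain humanized heavy chains are secreted as stable, disulfide-linked homodimers, even with light chain co-transfected. Most antibodies give no appreciable dimer, so Fab is the likelier product. For our mouse sequence in HEK293, self-pairing is a risk to check, and a tag on the Fd will do nothing to exclude it.

So calculate two masses from your mature sequences: Fd plus light chain, and Fd plus Fd. Include the tags, and subtract about 2 Da per disulfide. Then run intact LC-MS without reducing the sample, because reduction erases the pairing you want to see.

An Fd–Fd peak tells you that homodimer is present, though not its exact share. If you find Fd–light alone, you have Fab within the detection limit, and you go on to set up your crystal trays.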